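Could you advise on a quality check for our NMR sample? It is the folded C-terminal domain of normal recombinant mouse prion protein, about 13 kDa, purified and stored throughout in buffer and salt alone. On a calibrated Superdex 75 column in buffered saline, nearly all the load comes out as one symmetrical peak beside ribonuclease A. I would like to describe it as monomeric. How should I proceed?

A hasty "size undetermined" would discard a sound measurement. That caution concerns detergent-treated prions, which apparently stick to columns until micelles release them near BSA. Micelles can also dominate scattering, so sedimentation must distinguish large late-disease multimers from the small oligomers possible earlier or after amplification. Labs' results vary, so check such samples individually.

Your soluble protein has never met detergent, so calibrate normally. Fit log mass against elution volume for your standards, interpolate your peak, and report the apparent mass as consistent with a monomer.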